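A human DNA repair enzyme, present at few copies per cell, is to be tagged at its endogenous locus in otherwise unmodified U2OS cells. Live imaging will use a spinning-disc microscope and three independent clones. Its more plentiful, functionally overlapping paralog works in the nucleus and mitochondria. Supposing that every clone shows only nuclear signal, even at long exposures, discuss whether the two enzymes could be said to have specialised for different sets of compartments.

Model answer: The claim compares two related proteins, but the rarer is observed only in cells that contain the commoner. That matters because an unlabelled relative can influence where a labelled protein is detected. A rarer protein's second location can escape even sensitive imaging in wild type, yet be visible without its partner, although the evidence is limited to one Arabidopsis pair. As this is unexplained, it gives grounds for checking human cells, but no firm prediction.

The compartment at risk here is the mitochondrion. Three clones would show reproducibility, but all share the same background and could all miss the same location. The result would demonstrate nuclear localisation, while a claim of specialisation might invent a difference between enzymes that can both reach mitochondria.

Because a scarce protein may be undetectable in one compartment while its abundant paralog remains, the decisive comparison is with cells lacking that paralog. Make a verified knockout in the tagged line, and image it beside the parent at identical settings, exposing for mitochondria. Separately, express the fusion from a strong promoter in cells that retain the paralog. Mitochondrial signal in both tests would support targeting and undermine the claim, whereas signal with the strong promoter alone might be an artefact. Measure the enzyme's transcript in the knockout to check for compensatory induction, and seek wild-type mitochondrial proteomics before claiming a normal resident pool.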